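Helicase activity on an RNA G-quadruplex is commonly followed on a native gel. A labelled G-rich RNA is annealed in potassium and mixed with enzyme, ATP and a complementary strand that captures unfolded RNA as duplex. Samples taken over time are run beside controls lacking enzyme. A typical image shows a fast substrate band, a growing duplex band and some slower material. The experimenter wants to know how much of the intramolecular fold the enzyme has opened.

Duplex cannot answer this question. The slower material may be intermolecular quadruplex, which can supply all the product while the intramolecular form stays folded.

Measure the loss of the intramolecular band itself. In each lane, divide every RNA band by the total of all RNA bands, and plot these fractions against time. If m is the intramolecular fraction, unfolding is U(t) = 1 − m(t)/m(0). Credit the helicase only when m falls further than in enzyme-free controls across replicates. If m holds steady, report no detectable intramolecular unfolding, however strong the duplex becomes.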